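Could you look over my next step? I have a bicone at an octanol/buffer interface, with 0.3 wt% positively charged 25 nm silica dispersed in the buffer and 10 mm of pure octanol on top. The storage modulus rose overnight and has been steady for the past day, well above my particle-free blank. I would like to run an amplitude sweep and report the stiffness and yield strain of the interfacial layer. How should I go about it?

Dismissing this modulus as sediment would throw away a usable film measurement. That artifact arises when dense particles start in the upper oil, where absorbed water can make them aggregate and fall onto the interface. Your silica is in the lower phase, so anything that sinks moves away from the interface. You can treat the signal as that of an interfacial layer and proceed normally.

1. Confirm that the torque exceeds the instrument's lower limit, and apply the standard correction for drag from both liquids.
2. Report the plateau storage and loss moduli, together with the frequency, strain, temperature, pH and age of the interface.
3. Run any frequency sweep first, at a small strain, because large strains may damage the layer.
4. Increase the strain in logarithmic steps at a fixed frequency. Identify the linear range, and check that your overnight strain lay within it.
5. State your definition of yield, such as the strain at which the storage and loss moduli cross.

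Repeat on freshly prepared interfaces of the same age, and report the spread.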